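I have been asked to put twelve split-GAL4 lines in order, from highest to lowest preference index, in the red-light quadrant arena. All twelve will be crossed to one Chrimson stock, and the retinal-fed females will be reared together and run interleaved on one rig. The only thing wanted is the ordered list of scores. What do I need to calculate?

A hurried summary might label the top of my list "attractive" and anything around zero "neutral", and those labels could be wrong. Empty split-GAL4 females carrying Chrimson are drawn to red light in this kind of assay, although empty conventional GAL4 controls are not. A positive score can therefore be mere baseline, and a zero can conceal avoidance. To say what the neurons drive, I would need empty split-GAL4 with the same effector, run beside the lines in the same arena.

But I am only being asked for an order. These lines share an effector, a rig and a set of sessions, so each would have the same control mean subtracted from it. For two line means A and B and a control mean C, (A − C) − (B − C) = A − B. No line could change places.

For each group I will take flies in light minus flies in dark, divided by the total. Then I will average the groups within each line, sort the raw means and hand over the list.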